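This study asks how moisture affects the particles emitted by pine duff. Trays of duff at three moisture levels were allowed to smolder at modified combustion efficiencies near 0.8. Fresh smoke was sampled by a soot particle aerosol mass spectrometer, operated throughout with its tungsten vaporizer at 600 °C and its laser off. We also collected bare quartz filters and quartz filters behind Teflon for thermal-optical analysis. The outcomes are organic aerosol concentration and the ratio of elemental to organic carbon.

We will use standard organic aerosol processing. We considered whether the carbon cluster ions need special treatment, because smoldering duff can give roughly tenfold too much black carbon in laser-on spectra. That excess appears at C₅⁺ and above, probably through laser charring of organics, and is avoided by counting only C₁⁺–C₄⁺. Our laser was never on, so it cannot have created any carbon ions. The tungsten vaporizer does not vaporize black carbon, and we will derive none from these spectra.

We will fit the spectra at high resolution, subtract the particle-free background, and sum the organic ions in nitrate-equivalent mass. Carbon-only fragments will stay in the organic total, with no size cutoff. Dividing that total by the product of the organic relative ionization efficiency and the collection efficiency will give organic aerosol mass.

Elemental and organic carbon will come from the filters, using the analyzer's normal optical correction. Organic carbon on the backup quartz filter will be subtracted to account for adsorbed vapor. We will compare both outcomes across moisture levels, treating each tray as one replicate.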